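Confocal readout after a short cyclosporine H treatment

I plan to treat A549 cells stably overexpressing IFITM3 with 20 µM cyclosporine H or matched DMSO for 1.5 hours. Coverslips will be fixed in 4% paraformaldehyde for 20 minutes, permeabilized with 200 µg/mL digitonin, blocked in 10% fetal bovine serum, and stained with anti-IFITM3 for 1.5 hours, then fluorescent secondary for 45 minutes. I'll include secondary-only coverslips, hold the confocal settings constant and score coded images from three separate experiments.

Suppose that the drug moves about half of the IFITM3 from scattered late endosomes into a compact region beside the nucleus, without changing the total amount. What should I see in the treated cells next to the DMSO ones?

Let's follow an IFITM3 molecule. We sit on a late endosome, the drug arrives, and within 90 minutes half of us have gathered beside the nucleus. Could we drift back before being seen? That would take sustained membrane traffic, whereas a rinse lasts seconds and paraformaldehyde stops transport within minutes. With prompt fixation, we stay put through the staining.

Next comes digitonin, which opens cholesterol-rich membranes best. The usual N-terminal epitope faces the cytosol, so we are reachable on either endosomes or Golgi. Any of us inside intraluminal vesicles might stay hidden, which could skew the measured fraction but would hardly conceal a new cluster.

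Could the antibody be reporting something else, or just a few of us? Secondary-only coverslips won't tell us, but we are overexpressed and should far outnumber cross-reacting proteins such as IFITM2. To erase the change, the antibody would have to miss nearly the whole relocated pool, and we have no reason to expect that.

So we should see a bright, compact patch beside the nucleus in treated cells, with dimmer or fewer scattered puncta than in DMSO. Summed over an unsaturated z-stack, the scattered signal should fall by roughly half while whole-cell fluorescence stays similar.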